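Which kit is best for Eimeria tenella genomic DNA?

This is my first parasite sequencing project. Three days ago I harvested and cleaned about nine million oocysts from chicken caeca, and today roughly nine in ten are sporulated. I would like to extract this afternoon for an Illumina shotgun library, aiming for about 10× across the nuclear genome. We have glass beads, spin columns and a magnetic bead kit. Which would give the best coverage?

Either kit should work after bead-beating, but extracting today could leave you below 1×. Cleaned oocysts probably still carry chicken and bacterial DNA that takes weeks to decay, so finishing sporulation does not make them ready.

Give them about five weeks from harvest in 2% potassium dichromate, agitated at room temperature, and wash before extracting. You could get around ten times today's coverage, with no real penalty in organellar reads. That schedule is not firmly established, so test aliquots weekly by qPCR until parasite nuclear copies per nanogram stop climbing.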